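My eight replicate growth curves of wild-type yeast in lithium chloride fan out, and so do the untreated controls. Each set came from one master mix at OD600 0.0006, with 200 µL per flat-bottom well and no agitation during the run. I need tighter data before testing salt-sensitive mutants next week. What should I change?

Most people would recalibrate the pipette or seal against evaporation. Look under the plate first. Such dilute yeast settle into separate microcolonies, whose chance positions relative to the beam make equally seeded wells read differently. If you see specks, restart with log-phase cells near OD600 0.01, measured by spectrophotometer, in the same 200 µL, so that growth forms a continuous sheet. The required density may vary between readers. Try half and double that value too, with four wells each, and take the lowest giving uniform sheets and agreeing curves.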